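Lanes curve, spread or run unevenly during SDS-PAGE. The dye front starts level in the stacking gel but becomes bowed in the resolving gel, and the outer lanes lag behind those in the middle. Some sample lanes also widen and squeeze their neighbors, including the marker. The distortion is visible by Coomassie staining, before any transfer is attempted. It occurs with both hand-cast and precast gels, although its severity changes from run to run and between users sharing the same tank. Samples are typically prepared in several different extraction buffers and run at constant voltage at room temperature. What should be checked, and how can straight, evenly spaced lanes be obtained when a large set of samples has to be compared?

The likeliest cause of the bowing is uneven heating, since the warmer center runs faster. The widening lanes suggest a second problem, mismatched salt or detergent between samples. Seeing both in precast gels largely rules out casting.

To separate them, run one gel slowly with identical samples in every lane. If it is straight, repeat with the mixed samples. Distortion that returns comes from the extraction buffers.

1. Reduce the heat. Run minigels at 70 to 80 V through the stack and 100 to 120 V afterward, with a full outer chamber and chilled buffer or an ice pack.

2. Match the samples. Use one extraction buffer, ideally with no more than about 150 mM salt. Desalt or acetone-precipitate existing samples that are high in salt or detergent, especially those containing potassium or guanidine, which precipitate SDS.

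3. Load evenly. Use equal volumes containing 10 to 30 µg of protein, and fill empty wells with 1× sample buffer. Bring the marker to the same volume.

4. Check the tank. Fill the inner chamber alone and watch for leaks for five minutes. Use fresh running buffer without adjusting its pH. If identical samples still run crooked, inspect the electrodes and try another tank.

For large sets, have everyone use the same settings, distribute the groups across gels, and include a pooled reference on each.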